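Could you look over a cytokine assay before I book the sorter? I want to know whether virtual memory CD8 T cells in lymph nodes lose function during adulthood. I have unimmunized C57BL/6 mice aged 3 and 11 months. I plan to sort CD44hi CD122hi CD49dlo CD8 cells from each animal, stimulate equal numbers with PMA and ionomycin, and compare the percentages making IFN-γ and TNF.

A quick comparison could report lost function when only the mix of cells has changed. Your gate includes Ly49+ CD8 regulatory T cells (Tregs), and those expressing Helios make little IFN-γ or TNF. Unlike virtual memory cells (TVM), they peak around 10–12 months and appear not to need T-bet, so their share shifts with age and genotype.

1. Add anti-Ly49C/F/I/H, clone 14B11, in its own channel. Use naive CD8 cells as the negative reference and NK cells as the positive.
2. Within live singlet CD3+ CD8β+ cells, divide your usual gate into Ly49− TVM and Ly49+ cells, recording the proportions for each mouse.
3. Sort and stimulate the fractions separately, then compare Ly49− cells between ages.
4. Stain a fixed aliquot for Helios, which should be concentrated in the Ly49+ fraction. That fraction is only Treg-enriched, and its Helios− cells may make cytokines.

The evidence comes from spleen, and laboratories disagree, so check Ly49 and Helios in nodes at both ages before the main sort.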